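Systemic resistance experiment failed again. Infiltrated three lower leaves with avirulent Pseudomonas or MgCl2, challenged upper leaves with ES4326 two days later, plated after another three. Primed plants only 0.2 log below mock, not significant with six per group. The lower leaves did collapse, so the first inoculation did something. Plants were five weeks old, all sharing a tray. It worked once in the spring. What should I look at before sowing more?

My first suspect is that your mocks are primed too, since induced plants can signal to neighbors through volatiles.

1. Separate treatments into different trays and domes, with several trays each.
2. Check for background stress from gnats, mildew or uneven watering, and use unbolted four-week-old plants.
3. Challenge at about OD600 0.0002 to 0.001, since heavier doses swamp protection.
4. Induce in the morning, at about OD600 0.01 to 0.02. Collapse confirms only the local response, and systemic signaling depends on subsequent light.

Before sowing, measure upper-leaf PR1 at 48 hours in spare primed, mock and isolated untreated plants. High mocks alone with low untreated plants suggest neighbors or handling, high everywhere means stress, and low everywhere means weak induction. Next time, use ten per group and a BTH positive control.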